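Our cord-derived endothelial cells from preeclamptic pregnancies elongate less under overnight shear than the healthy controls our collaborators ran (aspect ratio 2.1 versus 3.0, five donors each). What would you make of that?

I wouldn't attribute it to preeclampsia yet, because disease status is confounded with who ran the experiment. Impaired elongation is plausible in these cells, but two labs could get 2.1 and 3.0 from the same healthy donor. I'd consider these explanations, in order:

1. Culture or flow conditions differ. Serum, growth factors, coating, passage, density and hours under flow all affect elongation. Compare protocols, and recalculate shear from measured flow rate, channel dimensions and viscosity.

2. The measurements differ. Junction outlines, actin masks and hand tracing give different aspect ratios, as do fields near the walls. Put both sets of raw images through one blinded pipeline. Do this first, since it needs no new cells.

3. The donors differ in other ways. Preeclamptic deliveries are often earlier and involve caesarean section, growth restriction or antenatal steroids. Match on gestational age and fetal sex where possible, and record the rest.

4. The cells really do differ. Check static shape, because going from 1.4 to 2.1 is the same proportional response as going from 2.0 to 3.0. Look for large, flat, senescent cells too, since they can pull the average down.

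The deciding experiment is to get frozen vials of their five controls and run them alongside your five. Grow them in the same medium for a passage or two, match passage and confluence, and include both groups in every run, with static slides. Measure aspect ratio and orientation at 0, 16, 24 and 48 hours to distinguish a slower response from a smaller one. Aim for two runs and at least 100 cells per donor, analysing donors as the replicates.

If you can't get their cells, collect healthy cords locally, or have both labs run one commercial HUVEC lot to estimate the site effect. If the gap survives a side-by-side comparison, check KLF2 and eNOS induction to see whether the defect extends beyond shape to other flow responses.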